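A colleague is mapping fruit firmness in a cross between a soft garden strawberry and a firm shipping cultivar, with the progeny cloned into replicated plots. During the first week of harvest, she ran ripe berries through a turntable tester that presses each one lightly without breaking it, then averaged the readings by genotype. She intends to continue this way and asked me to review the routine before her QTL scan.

The routine needs hand scoring added before the next pick. Separate ratings of skin and flesh can carry much more genetic signal than gentle compression, so the turntable alone could leave her with an empty scan. Possibly its reading mixes both tissues with size and turgor.

She should train her scorers together on two nine-point scales: a thumb rub for skin (very fragile to very strong) and a gentle squeeze for flesh (very soft to very firm). On picking day, three ripe primary or secondary berries per plot go through the tester first and are then scored, with scorer and date recorded.

For each trait, she should fit genotype as fixed and date and scorer as random, and map the adjusted means, weighted by replication.

Evidence for the advantage is narrow, so she should check it in this cross. That means comparing heritability, Vg/(Vg + Ve/r), from genotypic variance, residual variance and replicate number, and genomic predictive ability over about 100 random 80:20 splits. Both scores stay primary unless the turntable matches them on both counts.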